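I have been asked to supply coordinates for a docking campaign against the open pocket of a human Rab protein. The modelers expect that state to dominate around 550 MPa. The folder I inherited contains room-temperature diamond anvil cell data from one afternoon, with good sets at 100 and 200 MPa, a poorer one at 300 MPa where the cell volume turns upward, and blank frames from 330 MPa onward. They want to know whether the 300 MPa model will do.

That model may blend conformers at the start of a transition, so docking could target a misleading pocket. I need data beyond it, and I can't count on a disordered crystal recovering at 550 MPa. The wait belongs earlier. I'll park a fresh crystal near 220 MPa, two-thirds of the failure pressure, for 12–16 hours, even if its spots weaken. Then I'll recheck pressure, climb, and collect once the cell settles. This has little precedent, so I'll confirm good diffraction and clear pocket density before sending coordinates.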